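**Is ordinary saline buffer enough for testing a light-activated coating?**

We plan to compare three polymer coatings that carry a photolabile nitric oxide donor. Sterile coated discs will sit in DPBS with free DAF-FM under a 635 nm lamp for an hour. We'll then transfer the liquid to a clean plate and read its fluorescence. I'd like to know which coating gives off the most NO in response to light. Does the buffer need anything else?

Ordinary DPBS is fine for this. Supplements become an issue when the dye is reporting from inside living cells. In hTERT-RPE cells under red light, the DAF-FM signal goes up on pyruvate, goes down on succinate and doesn't move without fuel, although what drives that is uncertain. That experiment calls for 8 mM sodium pyruvate by default.

Your wells contain sterile polymer, buffer and dye. Nothing there consumes a metabolic substrate, so a fuel comparison would not help you rank the coatings.

Use discs of equal area in equal volumes from one batch of dye solution. For each coating, illuminate several discs and keep several under foil at the same temperature. Treat donor-free discs in the same way to catch effects of the polymer or the lamp on the dye. Check with a standard NO donor that your readings fall within the assay's linear range.

Subtract covered from illuminated fluorescence for each coating, then subtract the corresponding donor-free difference. Stay with your buffer, and choose the coating with the largest reproducible corrected increase.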